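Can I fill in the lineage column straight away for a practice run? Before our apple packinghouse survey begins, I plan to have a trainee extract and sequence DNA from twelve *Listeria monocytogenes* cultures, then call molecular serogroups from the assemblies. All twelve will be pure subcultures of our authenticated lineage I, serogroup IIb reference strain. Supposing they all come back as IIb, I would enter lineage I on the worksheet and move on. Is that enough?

Yes, that is enough for these twelve.

A IIb call can mislead when the isolate's ancestry is unknown. The marker responsible, ORF2819, is carried by some lineage III strains as well, and lineage III can be common in apple packinghouses. An unidentified IIb isolate from such a building needs a place on a phylogenetic tree before it is counted as lineage I.

Your cultures, however, will all be pure descendants of an authenticated lineage I strain. Subculturing does not change lineage, and there is no lineage III strain in the set to be mislabeled. You already know the answer from the source of the material, and the exercise simply shows whether the trainee can recover the expected serogroup.

Run it in the ordinary way:

1. Copy the reference strain's identifier and documented lineage onto the worksheet, and link each of the twelve culture labels to that stock.
2. Have the trainee extract, sequence and assemble each sample, applying your normal checks on read and assembly quality.
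3. Call the molecular serogroups and compare them with the expected IIb result. If one differs or gives no call, look at its assembly, labeling and software settings as you would for any failed control.
4. Record IIb in the serogroup column, along with the software version, so that the run can be reproduced.
5. Fill in the lineage column, citing the reference strain's documentation as the source.

Building a core-genome tree would only tell you what that documentation already says, so the practice run does not need one. Once the twelve cultures return IIb and pass your routine checks, enter lineage I for all of them and sign off the worksheet.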